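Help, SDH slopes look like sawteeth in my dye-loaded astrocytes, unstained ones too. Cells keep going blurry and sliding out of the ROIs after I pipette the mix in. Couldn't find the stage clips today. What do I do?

Your dish is almost certainly moving. Without clips, pipetting nudges it, so the cells shift out of focus and the ROIs sample a changing mixture of cell and background. Seeing it in unstained cells too rules out the dye as the cause.

1. Secure the dish. Seat it flat in a dry, snug insert and press three blobs of Blu-Tack or modelling clay against its sides, or tape it down outside the light path. Take the lid off before focusing.
2. Add the mix gently. Run it down the wall over five to ten seconds without touching the dish, and have it at stage temperature, since a mismatch also shifts focus.
3. Do a dummy addition. Add buffer to a spare dish and record for two minutes. Sideways jumps mean the dish or insert is still loose, while gradual blurring suggests thermal drift, so allow ten minutes to equilibrate and use focus lock if you have it. If cells move while a scratch or speck on the dish stays put, they are lifting. In that case, pipette further from the field and coat the next batch with poly-D-lysine.
4. Run a real dish. Check focus immediately after adding the mix, then fit the linear stretch after things settle, using the same window for every dish. Skipping the first 30 seconds or so is usually fine.

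If the cells now hold still but the sawteeth remain, plot a cell-free ROI. Matching teeth there point to fluctuating illumination or auto-exposure, so lock the camera settings and calculate absorbance against that background in every frame.

Keep today's recordings, because some may be recoverable. Align them in Fiji with StackReg or Linear Stack Alignment with SIFT, redraw the ROIs and drop the blurred frames while preserving the original timestamps. Registration cannot restore focus, so repeat any dish that stayed blurry through much of the fitting window.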